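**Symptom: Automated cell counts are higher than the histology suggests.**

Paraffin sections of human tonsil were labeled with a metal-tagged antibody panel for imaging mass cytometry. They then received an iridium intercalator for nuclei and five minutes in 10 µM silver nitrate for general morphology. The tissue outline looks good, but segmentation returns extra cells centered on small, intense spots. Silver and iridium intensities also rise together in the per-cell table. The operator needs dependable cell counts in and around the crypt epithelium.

**Likely cause:** Silver nitrate used after an iridium intercalator can deposit flakes of both metals, even at this low concentration. The flakes can pass for nuclei and make the channels correlate. Silver still stains cells, so good morphology is no reassurance. Deleting the silver channel leaves the false iridium signal behind.

**Check:** Overlay the two channels and look for shared flakes. Calculate Pearson correlations between per-cell mean intensities, and trace unexpected ones back to the images. Iridium should follow an independent nuclear marker such as histone H3.

**Remedy:** Stain fresh sections and leave out the silver.

1. Wash twice in Tris-buffered saline (TBS) after the antibody incubation.
2. Apply the iridium intercalator for ten minutes.
3. Wash once in TBS for five minutes.
4. Dip briefly in doubly distilled water to remove salts.
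5. Dry overnight at room temperature, then acquire the images.
6. Select cytoplasmic, membrane and matrix channels that together cover the tissue, such as pan-cytokeratin, CD44 and fibronectin.
7. Scale each as (intensity − low)/(high − low), using its 0.5th and 99.5th percentiles as low and high. Clip to between zero and one.
8. Average the channels that stain well, and segment with this composite and the nuclear channel.

**Other options:** For a new panel, consider a rhodium intercalator as the counterstain, with tagged anti-histone H3 for nuclei. Hematoxylin and eosin can follow X-ray imaging, but cannot recover an outline from tissue that mass cytometry has ablated.

**If silver is essential:** The incompatibility is a practical observation of unknown magnitude and mechanism. Chloride from TBS may contribute, but neither removing it nor diluting silver further is a proven fix. Compare spare sections given iridium alone, silver alone and both, washing with water before silver and starting near 10 µM. Accept the pairing only if there are no flakes and the nuclear pattern is preserved.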